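Anyone mapping a fluorescent tumour marker might assume that the background fades toward the red, as tissue's own glow does. But light leaking from a surgical microscope's lamp can tilt it upward. Software that forbids this tilt gives less certain marker estimates, and probably understates weak ones.

Memory researchers face a related difficulty. People recall dots as lying nearer certain parts of an image, and a model told to find four such places will report four, even if it must lump several together. In each field, something decided before the fit reappears disguised as a measurement.

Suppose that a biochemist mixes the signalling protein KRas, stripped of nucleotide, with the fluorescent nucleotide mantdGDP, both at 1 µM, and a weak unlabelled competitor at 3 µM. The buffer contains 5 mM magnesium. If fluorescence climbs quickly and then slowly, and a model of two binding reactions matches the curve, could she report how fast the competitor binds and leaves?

Her model has already decided how many forms the free protein takes. A wrong decision need not spoil the match, because the remaining parameters can stretch. Her single form resembles the fixed count of places, and any slowness in the protein resembles the leaked light: it has nowhere proper to go. It would be read as competitor arriving first and later giving way. By calculation, if a quarter of the protein starts unavailable and excess ligands compete equally, the competitor's on-rate comes out about 1.7 times too high.

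She cannot yet trust the rates, because KRas can bind in a slow phase with no competitor present. The likely explanation is that 20–30% starts in a state unable to bind. She should record an equally long trace from the same preparation without competitor, and test it against numerically integrated one-step binding. If an extra rise appears, she should add slow exchange between the two protein states, then fit that trace jointly with traces at about 0.5, 1 and 3 µM competitor.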